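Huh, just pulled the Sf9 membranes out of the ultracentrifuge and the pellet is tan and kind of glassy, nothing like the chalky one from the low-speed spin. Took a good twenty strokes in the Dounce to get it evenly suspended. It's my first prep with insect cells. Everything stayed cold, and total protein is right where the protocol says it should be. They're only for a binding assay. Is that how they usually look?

Yes, that's how Sf9 membranes usually look. Tightly packed, lipid-rich vesicles make a tan, glassy, sticky pellet, while the low-speed one is opaque because it contains nuclei, unbroken cells and debris. Twenty Dounce strokes is perfectly ordinary, and with the expected protein yield you're ready to carry on.

1. Adjust the suspension to roughly 2 to 5 mg/mL in your storage buffer, typically with 10% glycerol or sucrose.
2. Snap-freeze single-use aliquots and keep them at -80 °C, since repeated thawing can cost you binding activity.
3. On assay day, thaw on ice and rehomogenize briefly or pass through a 25-gauge needle a few times. Mix as you dispense, because settling membranes give scattered replicates.
4. Start with a protein titration, say 1 to 20 µg per well, with and without excess unlabeled competitor. Choose an amount in the linear range that gives clear specific binding while binding less than about 10% of the added ligand.

Next time, let the pellet soften under a little cold buffer for 15 to 30 minutes before transferring it to the Dounce, and it should disperse more easily.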